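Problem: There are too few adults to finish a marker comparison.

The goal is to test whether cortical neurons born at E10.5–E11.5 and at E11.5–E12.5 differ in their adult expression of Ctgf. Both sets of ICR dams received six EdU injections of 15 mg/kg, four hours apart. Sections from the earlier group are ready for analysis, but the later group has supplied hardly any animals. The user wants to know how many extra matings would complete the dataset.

Likely cause: The injection course is causing perinatal loss. Tolerance seems to depend on embryonic age, so a regimen that spares over half the earlier pups can lose almost all the later ones. Extra matings alone will not solve this.

Remedy: Rebuild the later cohort using four 15 mg/kg injections spaced six hours apart. This trades some possible coverage for living offspring and still gives around five times single-pulse labeling. Its survival rate is undocumented, so track pilot litters to weaning and calculate the matings needed from your own yield.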